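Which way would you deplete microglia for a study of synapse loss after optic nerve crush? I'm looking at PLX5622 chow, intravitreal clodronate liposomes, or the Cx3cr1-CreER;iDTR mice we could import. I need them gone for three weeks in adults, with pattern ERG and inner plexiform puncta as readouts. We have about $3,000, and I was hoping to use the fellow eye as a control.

I'd use PLX5622 at 1,200 ppm in AIN-76A chow, starting two weeks before the crush and continuing until collection. It typically removes over 90% of retinal microglia and keeps them down without touching the eye. Clodronate would need repeated injections that could themselves disturb both readouts, so it's better for brief, local depletion. The iDTR mice can spare circulating monocytes, but microglia rebound within a week or two, and importing and breeding could swallow your budget.

Use separate sham animals as your main control. The chow depletes both eyes, and unilateral crush can activate glia in the fellow eye, though it remains a useful secondary comparison. I'd run four groups, crossing PLX or matched control diet with crush or sham. Eight to ten mice per group is a reasonable starting point, checked against your pattern ERG variability.

At 4 g per mouse daily, 20 mice need about 3 kg for five weeks, so order 4 to 5 kg of each diet. Get quotes first, since mice and housing could push you over $3,000. If so, keep the two crush groups and use their fellow eyes, accepting that you can't isolate contralateral effects. PLX3397 is often cheaper, but also inhibits c-Kit.

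Record pattern ERGs before the diet and again before crush to catch any effect of depletion alone. The response falls close to the noise floor within a week or two of a full crush, so include days 3 and 7. If you can afford only one tissue collection, I'd take day 7, which gives three weeks on diet, because by day 21 most ganglion cells are dead. Count apposed presynaptic and postsynaptic puncta, such as CtBP2 and PSD-95, alongside RBPMS cell counts.

Before crushing, confirm depletion with Iba1 in two or three spare mice. PLX5622 also affects other macrophages, so save the optic nerves to check the crush site.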